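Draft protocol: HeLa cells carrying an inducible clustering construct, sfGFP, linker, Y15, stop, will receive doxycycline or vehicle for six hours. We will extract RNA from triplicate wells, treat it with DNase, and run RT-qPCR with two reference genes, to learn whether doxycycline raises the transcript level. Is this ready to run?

Comments: A short assembly module sits at the very end of the protein. Such modules can depend on their position, and Y15 assembles weakly as the last segment of an sfGFP fusion, for unknown reasons. A clustering assay would call for moving it to the N-terminus or following it with HA. Counting puncta would also seem to require a cargo that oligomerizes.

Weak assembly can mislead only when the answer depends on assembly, however. This assay compares RNA from one construct with and without inducer, and will reveal induction whether or not the protein clusters.

1. Keep the construct as drawn.
2. Treat the cells and extract RNA as planned.
3. Report the normalized transcript level relative to vehicle.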